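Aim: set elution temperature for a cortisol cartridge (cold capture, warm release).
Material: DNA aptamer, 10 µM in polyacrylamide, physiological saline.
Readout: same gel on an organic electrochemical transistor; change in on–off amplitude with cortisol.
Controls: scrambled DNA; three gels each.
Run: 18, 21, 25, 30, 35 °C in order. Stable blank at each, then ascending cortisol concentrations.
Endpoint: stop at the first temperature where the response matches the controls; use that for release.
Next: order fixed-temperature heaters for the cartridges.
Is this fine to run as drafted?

An aptamer at 10 µM, carrying a few dozen phosphates, contributes roughly 0.4 mM of fixed charge against about 150 mM saline. Cortisol is neutral, so any transistor response probably reflects a small structural or interfacial change. Warming could shrink that signal into the noise while binding persists. Scrambled DNA and triplicate gels address nonspecific responses and scatter, but cannot distinguish lost signal from lost binding.

Suppose the signal does track occupancy faithfully. Would its disappearance mean release? At low loading, the ratio of bound to free cortisol inside the gel is roughly the site concentration divided by the dissociation constant. For an illustrative cold constant of 100 nM, that ratio is 100. If warming weakens binding to 2 µM, a 100 nM challenge occupies only about five percent of the sites, which could look like the control. Yet bound cortisol still outnumbers free cortisol five to one. Easy elution requires a constant approaching or exceeding 10 µM, or several more volumes of eluent.

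Could the sequence also mislead? Each temperature follows the highest cortisol dose of the previous one. Diffusion across 100 µm of gel takes tens of seconds, but hundredfold retardation by rebinding stretches that towards an hour. A slowly emptying gel might give an apparently stable blank while occupied sites blunt the next response. Ordinary thermal drift is less troubling, since the blank is re-established at each step.

These effects all risk selecting a temperature that is too low, and stopping at the first null leaves no warmer data to expose the error. Fixed-temperature heaters would then make it expensive to correct.

I would change the endpoint to recovered cortisol before ordering. Load separate gels cold at cartridge dimensions, rinse them, and elute at each temperature with the intended volume and time, measuring cortisol by immunoassay or LC-MS against the amount captured. Order heaters for the lowest temperature that comfortably meets the recovery target, and extend the series upwards if 35 °C falls short.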